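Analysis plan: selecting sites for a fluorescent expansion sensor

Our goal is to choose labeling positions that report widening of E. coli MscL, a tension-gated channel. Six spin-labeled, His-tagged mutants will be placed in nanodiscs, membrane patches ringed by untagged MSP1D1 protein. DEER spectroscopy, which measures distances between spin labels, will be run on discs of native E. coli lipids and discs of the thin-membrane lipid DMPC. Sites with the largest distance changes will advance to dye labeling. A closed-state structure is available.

Neither proposed sample supplies the expanded population on which the ranking depends. In nanodiscs, E. coli MscL is closed in DMPC and mostly closed in native lipids, so good reporter sites could appear motionless. The long, saturated lipid DSPC produces flattened, partly expanded channels, although the mechanism is unresolved. It will replace DMPC.

1. We will dissolve DSPC and native lipids separately in 50 mM sodium phosphate (pH 7.5) with 300 mM NaCl, 20 mM sodium cholate and 0.05% dodecyl maltoside.
2. Beginning with two mutants labeled in membrane-spanning helices, we will mix channel, MSP1D1 and lipid in 1:1:80 molar proportions and leave them for 40 minutes at room temperature.
3. Bio-Beads will absorb the detergent overnight at 4 °C. Channel-containing discs will then be captured on a nickel column.
4. We will predict label distances from the closed structure, including both neighboring and non-neighboring subunits, and overlay the measured distributions.
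5. Evidence for expansion will be a poorer match to those predictions in DSPC than in native lipids. Breadth alone will not count, since distances vary widely even in native lipids.
6. If both samples fit the closed prediction, we will try cyclodextrin to remove lipid. If the signals are poor or both depart strongly from it, we will inspect disc quality first.
7. Once the pilot passes, we will measure the remaining mutants in both lipids. Any warming of the assembly or extra lipid to raise yield will require a fresh comparison, and loss of expansion will send us back to the initial recipe.

DSPC channels expand to differing degrees, so we will compare whole distributions and interpret the shifts as partial expansion. The sites whose DSPC distributions separate most reproducibly from their native-lipid controls will go forward to dye labeling.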